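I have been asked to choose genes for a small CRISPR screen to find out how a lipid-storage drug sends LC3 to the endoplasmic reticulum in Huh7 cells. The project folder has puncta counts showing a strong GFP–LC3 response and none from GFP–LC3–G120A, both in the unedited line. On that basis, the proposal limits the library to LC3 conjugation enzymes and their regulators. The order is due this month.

The whole gene list assumes that recruitment needs lipidation, and these counts leave that unsettled. Unedited Huh7 cells make lipidated LC3 of their own, which could be taking the mutant's place. If so, I would be buying a library aimed at a dispensable pathway. Support for such masking is slim and its mechanism unproven, but checking costs less than a misdirected screen.

Before ordering, I will put each reporter separately into parental and ATG5-null cells, after confirming that the latter lack LC3-II even with chloroquine. Each gets vehicle, drug, or a two-hour starvation control. I will subtract baselines within each combination because of p62 aggregates in the nulls, then verify recruitment with an ER marker and a blot of saponin-resistant endogenous LC3.

Should both reporters reach the ER without ATG5, I will widen the library to LC3-binding and ER proteins. Should only parental GFP–LC3 respond, with the target membranes still present in the nulls, the proposed list stands. If only the normal reporter responds in the nulls, I must investigate leftover lipidation first.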